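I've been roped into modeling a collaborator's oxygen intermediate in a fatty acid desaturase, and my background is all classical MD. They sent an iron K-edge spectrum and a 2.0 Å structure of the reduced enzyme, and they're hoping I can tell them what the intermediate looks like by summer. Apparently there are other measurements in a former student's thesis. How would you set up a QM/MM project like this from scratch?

I'd get that thesis first and build small DFT cluster models before any QM/MM. A K-edge spectrum alone rarely fixes a structure, whereas Mössbauer, Raman or EXAFS data could eliminate most candidates. Ask what fraction of the sample was intermediate, too.

Assuming this is a soluble diiron desaturase, build six to ten candidates varying oxygen binding mode, protonation and carboxylate coordination, since the reduced site will rearrange. ORCA with TPSSh, dispersion and def2-TZVP near the irons (def2-SVP elsewhere) is a sensible start. Converge the high-spin state, then flip one iron for the antiferromagnetic solution and check spin populations. Have an experienced quantum chemist review these first jobs.

Meanwhile, equilibrate the protein classically with the metal site restrained, including substrate and carrier protein if the sample contained them. Move your best two or three candidates into QM/MM using ORCA or ASH. Use electrostatic embedding and 100 to 200 QM atoms covering the irons, ligands and hydrogen-bond partners, cut at nonpolar carbon-carbon bonds. Optimize three to five snapshots each, freezing everything beyond about 10 Å.

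Rank candidates by calculated spectra, calibrated on known diiron complexes, because DFT energies are too uncertain to decide. If the intermediate is diiron(IV) with an intense pre-edge, include a distorted closed bis-μ-oxo core, since short, uneven bridge bonds promote 3d/4p mixing and may mimic an open core's terminal oxo. Check the EXAFS Fe-Fe distance and Mössbauer isomer shifts: a long distance and similar irons together favor an open core.

A shortlist by summer is realistic, and clusters alone can deliver that if QM/MM stalls.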